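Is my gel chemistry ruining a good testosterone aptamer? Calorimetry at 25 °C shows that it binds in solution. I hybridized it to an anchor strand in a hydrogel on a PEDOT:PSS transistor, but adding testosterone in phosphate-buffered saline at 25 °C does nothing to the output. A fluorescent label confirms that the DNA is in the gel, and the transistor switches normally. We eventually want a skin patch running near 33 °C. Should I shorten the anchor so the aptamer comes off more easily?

**Accepted answer:** Leave the anchor alone until you have varied the temperature. A hybridized aptamer need not detach to signal. Its layer offsets the gate voltage by roughly Q/C, its charge divided by its capacitance, so compaction reduces your output and extension increases it. Testosterone brings no charge. If your aptamer already has its bound shape at 25 °C, both the calorimetry and the flat trace can be right.

Put the device on a thermostatted stage at 18, 21, 25, 30, 33, 35 and 37 °C. Once each baseline settles, run ascending doses of about 15 minutes apiece, with three replicates and a nonbinding control. A consistent, dose-dependent rise is as valid as a fall.

For the patch, the deciding run is at 33 °C in the fluid you will sample. Fit its signed changes to S = Smax·c/(K + c), with concentration c, plateau Smax and half-saturation concentration K. If the response vanishes within the range of skin temperatures, choose another aptamer. This behavior is documented for very few sequences, so your own sweep must settle whether it explains your trace.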